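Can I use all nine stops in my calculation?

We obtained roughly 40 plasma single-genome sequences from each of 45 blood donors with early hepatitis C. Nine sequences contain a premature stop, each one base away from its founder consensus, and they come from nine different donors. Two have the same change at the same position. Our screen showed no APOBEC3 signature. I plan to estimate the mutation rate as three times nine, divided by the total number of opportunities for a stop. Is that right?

Best answer: Yes, nine is the right numerator. A simple tally goes wrong when one host contributes several genomes with an identical stop, whether in one sample or across visits. Defective genomes can persist and be copied, so those repeats usually represent a single mutation and should be counted once.

Your nine stops came from nine people, so none is a within-host copy of another. That includes the matching pair, since each differs from its own donor's founder. The same stop appearing in many donors would suggest a hotspot or artifact, but one pair is weak evidence of either.

Go ahead with μ = 3 × 9/T per nucleotide per replication cycle. Obtain T by counting the single-base substitutions that could create a stop in each scored sequence and summing over all sequences. Include identical sequences and donors with no stops. The factor of three assumes that substitutions are equally likely.

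Attach an exact Poisson interval, which will extend roughly twofold each way. As usual, the estimate may lean high, because a lone stop can predate the latest cycle or arise during reverse transcription.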